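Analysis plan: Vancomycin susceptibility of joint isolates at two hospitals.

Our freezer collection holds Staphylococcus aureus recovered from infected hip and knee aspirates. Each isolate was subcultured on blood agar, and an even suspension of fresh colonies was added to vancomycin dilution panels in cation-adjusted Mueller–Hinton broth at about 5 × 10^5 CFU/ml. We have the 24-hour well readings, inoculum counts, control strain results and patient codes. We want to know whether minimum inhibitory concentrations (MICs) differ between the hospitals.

Analyse these readings as ordinary broth microdilution MICs, and compare their distributions directly.

Aggregate size becomes a design variable when S. aureus grows in synovial fluid before the drug is added. With shaking, microscopic aggregates form in about 6 hours and visible clumps by about 9, so the dosing time decides what is tested. Findings differ among laboratories, and anyone running such cultures should verify the timing by microscopy. Our isolates came from joints, but they met vancomycin as fresh, even suspensions in broth. There was no period of growth in synovial fluid during the assay, so the usual analysis applies.

1. Retain the first isolate from each patient, so that repeatedly sampled infections do not receive extra weight.
2. Accept a panel only if the growth control grew, the sterility control stayed clear, the inoculum count was acceptable and the control strain fell within its published range. Repeat any failures.
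3. Record the MIC as the lowest concentration that prevents visible growth. Retest isolates whose skipped wells make the endpoint unclear.
4. Record off-scale results as at or below the lowest concentration, or above the highest, and treat them as tied categories.
5. For each hospital, tabulate the number of isolates at each dilution. Report the MIC50 and MIC90, which are the lowest concentrations inhibiting at least 50% and 90% of isolates.
6. Compare the hospitals with a two-sided Wilcoxon rank-sum test corrected for ties, using a significance level of 0.05. Interpret small shifts cautiously, since repeat MICs commonly differ by one dilution.
7. Apply a single, stated edition of the clinical breakpoints, and give the proportion susceptible at each hospital with an exact 95% confidence interval.

The report will present these results as a comparison of standard vancomycin susceptibility between the two collections.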